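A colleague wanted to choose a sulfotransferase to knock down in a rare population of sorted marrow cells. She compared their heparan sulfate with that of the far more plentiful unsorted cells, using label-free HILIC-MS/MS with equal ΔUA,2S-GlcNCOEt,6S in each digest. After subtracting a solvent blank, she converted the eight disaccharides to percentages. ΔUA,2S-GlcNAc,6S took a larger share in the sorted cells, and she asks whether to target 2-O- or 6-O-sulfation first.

Neither target is justified yet. Her internal standard closely resembles the enriched disaccharide and can add background to its signal. A fixed contribution inflates the scarcer sample's percentage most, and solvent blanks cannot reveal it. She should inject replicate blanks containing only the standard, then vary its concentration to see whether the background follows. Next, she should subtract the mean analyte-to-standard area ratio of blanks at her working spike from sample and calibrant ratios, treating anything indistinguishable from those blanks as undetected. A knockdown is worth pursuing only if the enrichment survives at matched heparan sulfate input.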